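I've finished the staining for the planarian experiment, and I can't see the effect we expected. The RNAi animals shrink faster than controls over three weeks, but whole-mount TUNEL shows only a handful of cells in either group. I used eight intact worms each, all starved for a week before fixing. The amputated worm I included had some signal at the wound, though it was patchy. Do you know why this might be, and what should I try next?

My best bet is that the TUNEL is underdetecting. Intact planarians normally have scattered positive cells throughout, starvation increases them, and amputation should give a dense local burst. Sparse controls and a patchy wound mean you can't rule out an effect yet.

1. Poor penetration is likeliest. Remove mucus with 5% N-acetylcysteine for about 5 minutes, fix in 4% formaldehyde for 20 minutes, and compare your current permeabilization with 1% SDS for 20 minutes or proteinase K at around 10 µg/ml for 10 minutes. Use small worms, about 2 to 4 mm.

2. The labeling may be weak. Use fresh TdT, extend the reaction to 4 hours at 37°C, and keep the worms submerged and mixed. Rinse out bleach thoroughly and avoid azide if detection uses peroxidase.

3. You may have missed the window. Dying cells are cleared quickly, so once the assay works, sample at one, two and three weeks, including just before the size curves separate.

4. The shrinkage may not come from extra death. Reduced cell production or poor feeding would also do it, so stain for phospho-histone H3 and, if they were fed during RNAi, check that they eat colored liver.

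Before using more RNAi animals, run a small test on wild types. For each permeabilization condition, include about five worms fixed 4 hours after amputation, a couple treated with DNase I after permeabilization, and a no-TdT control. DNase should label nearly every nucleus. Signal confined to edges or cut surfaces points to penetration, while uniformly weak signal points to the reagents. If whole mounts stay uneven, switch to sections.

For the repeat, eight to ten worms per group is a reasonable start. Match starting size and time since feeding, count blind, and report cells per mm², since the RNAi animals end up smaller.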